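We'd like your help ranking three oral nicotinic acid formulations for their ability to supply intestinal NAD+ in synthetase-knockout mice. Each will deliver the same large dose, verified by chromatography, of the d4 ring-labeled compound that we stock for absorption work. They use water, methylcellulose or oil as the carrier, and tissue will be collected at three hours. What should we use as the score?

Unequal loading would ordinarily be my first concern, but your chromatography covers that.

I'd look instead at using a tagged ingredient to judge an outcome that may not need the tag. A score that recognizes just one way of producing an effect undervalues whatever works another way. For example, cells that report only endotoxin can pass a bacterially made protein that still stimulates immune cells, probably through contaminating lipoproteins.

Scoring deuterium in NAD+ would be similarly selective, and you could throw out your best formulation.

These mice can gain NAD+ from a dose without keeping its ring. The likely agent is BST1, which replaces the labeled base on nicotinic acid riboside with endogenous nicotinamide, yielding a precursor that needs no synthetase. Give each formulation its own carrier-only knockout group. Quantify M+0 through M+4 per milligram of tissue, and rank by the rise in total NAD+ over that control, with confidence intervals. Report the unlabeled rise too, with the labeling of nicotinic acid riboside and nicotinamide riboside, as evidence about the route.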